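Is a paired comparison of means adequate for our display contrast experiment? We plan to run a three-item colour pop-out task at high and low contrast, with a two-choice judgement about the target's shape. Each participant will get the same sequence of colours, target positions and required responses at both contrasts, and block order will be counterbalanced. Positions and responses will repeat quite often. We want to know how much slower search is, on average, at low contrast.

Yes, it is. Response history needs closer attention when you want to say where priming operates. In a sparse pop-out task, looking only one trial back makes response priming seem locked to the target's position, although responses from earlier trials help somewhat at other positions too. Anyone making a claim about that spread should inspect longer lags and compare graded, complete and absent transfer.

Your question is about average speed, and you are presenting the same sequence in both conditions. Every scheduled repetition, at every lag and distance, therefore occurs at both contrasts. Counterbalancing deals with block order. Even if contrast altered the strength of priming, that would be part of its overall effect on search time for this sequence, which is what you are estimating.

Apply the same exclusion rules to both conditions, calculate each participant's mean correct reaction time at each contrast, and look at accuracy alongside it. Then subtract high from low and report the mean difference with its confidence interval and a paired t test.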